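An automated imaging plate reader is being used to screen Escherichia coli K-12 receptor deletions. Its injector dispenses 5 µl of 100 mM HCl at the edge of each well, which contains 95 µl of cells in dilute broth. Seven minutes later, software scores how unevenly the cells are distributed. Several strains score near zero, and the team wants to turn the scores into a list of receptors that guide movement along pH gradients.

The injection makes up one twentieth of the final volume. Conservation of added acid gives a mixed concentration C = stock concentration × added volume / total volume, here 5 mM. With buffer capacity β in mM per pH unit, the background falls by approximately C/β. Titrating the broth gives the actual drop.

The late score therefore depends on two inputs, the gradient and the lowered background. Failure under either can yield zero, and restoring the gene repairs either, so the score cannot isolate gradient sensing.

To separate them, C must approach zero while a local source persists. A microneedle releasing 100 mM HCl at 0.4 picoliters per minute into 270 µl adds under one nanomolar in 30 seconds, yet maintains a gradient at its tip. Film that interval and calculate 100 × nearby swimmers / mean preinsertion count. Sensing cells drive this value down, whereas motile nonchemotactic cells should stay near 100.

Finally, if either of two receptors suffices, both single deletions will escape. Assignment therefore requires combined deletions, with loss of escape identifying the necessary set.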